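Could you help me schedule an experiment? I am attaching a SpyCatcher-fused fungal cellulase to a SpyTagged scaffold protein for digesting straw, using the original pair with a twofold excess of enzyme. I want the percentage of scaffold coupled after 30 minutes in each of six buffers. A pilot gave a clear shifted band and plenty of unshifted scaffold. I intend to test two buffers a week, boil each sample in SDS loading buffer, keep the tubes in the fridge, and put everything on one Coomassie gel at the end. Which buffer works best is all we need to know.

Change the schedule so that no boiled sample waits for its gel. Coupling can apparently continue after boiling in SDS, perhaps because some SpyCatcher refolds. Your tubes will contain both unreacted partners, so the first week's buffers could win simply by being oldest. Reboiling cannot break the extra bonds, and the bands will look normal. The evidence is thin and the dependence on time and temperature is unknown, but readings might roughly double. That is not a correction factor.

1. Set up the gel and heating block before the reactions end.
2. Time the starts so that all six reactions finish together. If you need several days, run a fresh gel each day with the same unreacted scaffold reference.
3. At 30 minutes, add SDS buffer, heat at 95 °C for five minutes, and run the gel immediately. This separates the partners.
4. Calculate the coupled fraction as 1 − U/U0, where U is the unshifted scaffold intensity and U0 is that of the equally loaded reference. Coomassie also allows the estimate (C/Mc)/(C/Mc + U/Mu), where C is the conjugate intensity and Mc and Mu are the conjugate and scaffold masses.

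If you must store samples, consider adding a large excess of free SpyTag peptide before heating and freezing aliquots at −80 °C. These precautions are unproven, so test your procedure first.

1. Split an incomplete reaction. Run one aliquot at once and the others after your longest storage, including thawing and warming.
2. Denature enzyme and scaffold separately, mix them at the usual concentrations, and run the mixture both fresh and after identical storage. Any conjugate there formed after denaturation.
3. Accept storage only if fresh and stored values agree within replicate variation and the denatured mixture shows negligible conjugate.

If your pilot sample was stored, treat its value as an upper bound and repeat it.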